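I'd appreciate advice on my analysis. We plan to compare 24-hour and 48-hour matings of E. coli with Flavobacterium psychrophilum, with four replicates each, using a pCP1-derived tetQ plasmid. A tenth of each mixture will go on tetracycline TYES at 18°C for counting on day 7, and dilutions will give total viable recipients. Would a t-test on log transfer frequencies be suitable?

Before choosing a test, consider what goes into the numerator. You are labelling every survivor of a treatment as a successful event. Where some survive without that event, they contribute a systematic excess, and no statistical test can tell which part of a count is which.

Your excess would be recipients with no plasmid. Both frequencies would come out too high, and a difference in background between the groups could pass for a benefit of longer mating.

This is a real risk with your plates. F. psychrophilum can give hundreds of colonies on tetracycline TYES by days 6–7 even when the donor is plasmid-free. That is as many as a successful mating yields, so your count would not establish transfer at all. We don't know the cause.

Replace the tetQ coding sequence with aac(6′)-aph(2″), keeping the expression signals, and select on 10 µg/mL gentamicin. Expect true transconjugants in around 3–4 days, and nothing from a plasmid-free donor. Include that control for each mating duration, with matched cell numbers and plates, and count while it remains blank. Restreak a random sample and confirm by extraction. Then calculate (colonies × fraction confirmed) / (0.1 × total viable recipients), and run your test on the logs of those values.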